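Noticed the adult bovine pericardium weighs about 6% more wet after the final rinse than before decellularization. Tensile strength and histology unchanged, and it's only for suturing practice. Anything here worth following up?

No, a 6% gain in wet weight is unremarkable, and with tensile strength and histology unchanged, I'd go ahead and use it. Decellularized pericardium commonly holds a little more water after prolonged washing, and differences in blotting alone can shift the reading by several percent.

For suturing practice, just keep it wet, since dried edges turn stiff and take a needle differently. Cut it into session-sized patches, refrigerate what you'll use within a few days in sterile saline, and freeze the rest flat in sealed bags so you can thaw only what you need.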